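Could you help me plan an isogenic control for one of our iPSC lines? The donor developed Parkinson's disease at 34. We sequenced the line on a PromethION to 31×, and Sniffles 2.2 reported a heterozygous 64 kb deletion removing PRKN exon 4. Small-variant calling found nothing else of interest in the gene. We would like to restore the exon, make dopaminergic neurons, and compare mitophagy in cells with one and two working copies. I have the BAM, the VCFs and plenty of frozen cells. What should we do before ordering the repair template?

The usual approach is to design the repair straight from the VCF, but that assumes the other allele is intact. Default Sniffles can call one deletion correctly and miss a larger one in trans. Your experiment would then compare zero working copies with one. Treat the genotype as undetermined and work through this plan.

1. Check depth first, because this matters most. Plot binned coverage across PRKN and a few megabases on each side, widening the bins until noise in normal regions is well below a 50% shift. Calculate copy number as 2 × local depth / diploid baseline. At 31×, expect about 15× for a heterozygous deletion, 46× for a duplication and 62× for a triplication.

2. Rerun Sniffles with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the VCFs. By default, deletions over 50 kb must have central depth below about 0.66 of flanking depth. A heterozygous loss sits near 0.5, so uneven coverage can get it rejected. The relaxed settings can recover it, but confirm each new call with depth and junction reads.

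3. Judge large gains by depth or optical genome mapping. They can remain uncalled after tuning and NGMLR realignment. Accept an overlapping call only if its ends match the depth changes.

4. Phase any second variant. MLPA cannot do this. If reads cannot link the two, send cells for optical mapping, aiming for over 100× coverage and a molecule N50 above 230 kb.

5. Design the repair from sequenced breakpoints, since optical positions can be several kilobases off.

Go ahead with your original comparison only if the remaining exons have normal dosage and neither relaxed nor small-variant calling gives a credible second variant. The evidence for these settings is limited and their false-positive rate is unknown, so include a sample with a known large deletion if you can.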